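Quality control on a Fab, the binding arm of an antibody, should confirm that a heavy chain has paired with a light one. Yet two heavy chains can form an inactive dimer with much the same size, melting temperature and resin binding. Three checks agree, and purity is still overestimated. Piling up tests achieves little when all are blind to the same difference.

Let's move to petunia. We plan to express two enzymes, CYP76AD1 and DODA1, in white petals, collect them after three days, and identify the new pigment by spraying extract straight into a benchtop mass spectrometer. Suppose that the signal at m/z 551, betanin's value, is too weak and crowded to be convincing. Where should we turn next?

You may suggest accurate mass, then fragmentation, then an absorbance spectrum. But which rival would those exclude? Our enzymes deliver betanidin, and the petal decides where any glucose goes. Betanin carries it at position 5, and gomphrenin I at position 6. Both give 551.15, both lose glucose to give 389, and both absorb near 538 nm. Those are our three agreeing checks, with gomphrenin I slipping through like the heavy-chain dimer. We would grow more confident of betanin without having shown that there is any.

In Nicotiana benthamiana, these two genes seem to yield chiefly gomphrenin I, probably because a native enzyme chooses position 6. Petunia may differ, so treat that as a suspicion to settle. Put a C18 column in front of the spectrometer and find a gradient that separates betanin and gomphrenin I standards. Compare retention times, then add each standard to a separate aliquot of petal extract. The right one should give you a single, taller peak.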